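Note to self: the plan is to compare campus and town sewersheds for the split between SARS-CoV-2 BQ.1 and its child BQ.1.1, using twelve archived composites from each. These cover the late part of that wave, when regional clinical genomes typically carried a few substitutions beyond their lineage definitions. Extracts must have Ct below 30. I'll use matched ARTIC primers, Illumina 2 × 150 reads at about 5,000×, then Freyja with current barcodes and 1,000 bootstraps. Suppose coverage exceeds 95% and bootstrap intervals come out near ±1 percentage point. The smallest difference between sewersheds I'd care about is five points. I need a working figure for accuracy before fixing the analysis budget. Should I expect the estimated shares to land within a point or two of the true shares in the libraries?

Freyja fits lineage shares to mutation frequencies, so what in my reads actually separates parent from child? Nearly their whole barcodes are shared, and the split rests on very few sites, notably spike R346T. Coverage above 95% says little about those positions. Even with 5,000 independent reads at one site, a frequency near half has a 95% sampling margin of about 1.4 points, so narrow bootstraps are roughly what depth alone would give me.

Ordinary Illumina errors are too rare to matter much. Archive degradation and low template numbers could separate the libraries from the sewage, but my target is the libraries, and the Ct limit helps anyway. Matched primers remove one source of differences between sewersheds.

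What else puts the same allele in the reads? R346T arose repeatedly in other Omicron lineages circulating then, and short reads generally can't link it to distant BQ.1 markers. Freyja can allocate it correctly if those other carriers match their barcodes, and current barcodes help. But the clinical genomes tell me that real viruses typically went beyond their definitions. Most extra substitutions will miss the informative sites and do nothing. One that hits such a site, or distorts the estimated share of another carrier, could shift my split with few other markers to correct it. A campus transmission cluster could make that genotype common in just one sewershed, so I can't count on cancellation. Bootstrapping would reproduce the misassignment each time.

I'm fairly confident that I shouldn't assume accuracy within a point or two, though larger bias in these particular samples remains a risk. I'll budget for errors of about five points, a planning assumption as large as my smallest effect. Before fixing the budget, I'll refine that figure by running simulated reads from known mixtures of those regional genomes through the same pipeline.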